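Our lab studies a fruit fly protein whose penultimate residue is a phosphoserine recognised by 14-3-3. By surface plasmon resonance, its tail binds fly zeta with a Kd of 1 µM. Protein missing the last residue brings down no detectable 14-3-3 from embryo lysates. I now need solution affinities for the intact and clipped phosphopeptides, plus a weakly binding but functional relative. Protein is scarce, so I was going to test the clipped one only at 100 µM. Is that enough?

Give it a full curve, because it may be nearly saturated at 100 µM. My starting estimate is 3 to 25 times the intact tail's Kd, or about 3 to 25 µM. It could even outrank the functional relative. That scaling is borrowed from a couple of channel tails and needs testing in your fly system.

The embryo result combines two things. With excess 14-3-3 at concentration P, the occupied fraction is approximately f × P/(Kd + P), where f is the share of tails phosphorylated. Clipping the tail can hinder the kinase while also loosening binding, and together these can empty a lane. A synthetic phosphopeptide suffers only the binding penalty.

1. Remeasure the parent in solution and rescale the estimate from that value. Surface and solution methods can disagree fivefold.

2. Save protein by using small-volume anisotropy wells. Hold each labelled peptide near 10 nM and span 1 nM to 100 µM zeta, with unphosphorylated peptide as the control. If binding is weak, try fly epsilon too, since isoforms can differ considerably.

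3. Obtain Kd from signal = baseline + amplitude × P/(Kd + P), and spend the remaining protein near the midpoint.

4. Determine f for both proteins in embryos using phosphate-affinity gels. Include phosphatase-treated lysate and a serine-to-alanine construct. If you know the kinase, also compare early reaction times, before the slower substrate catches up.

5. Check for a phosphosite directly upstream. If one exists, compare peptides bearing one and both phosphates, because double phosphorylation can nearly abolish binding.

6. Set the clipped tail's Kd beside the relative's. If it is equal or lower, do not attribute any loss of function solely to affinity. Investigate phosphorylation and other partners.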